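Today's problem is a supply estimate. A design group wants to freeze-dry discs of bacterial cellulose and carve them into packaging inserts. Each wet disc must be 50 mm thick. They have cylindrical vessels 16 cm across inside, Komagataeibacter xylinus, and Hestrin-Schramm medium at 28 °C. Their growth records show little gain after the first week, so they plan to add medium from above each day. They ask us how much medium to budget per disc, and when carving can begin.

Before you multiply anything, ask whether they will have something they can carve. Left floating, the pellicle gets heavier, a feed submerges it, and another starts above. Even at a millimetre of medium a day, they could spend the whole budget on sheets that slip apart. Our estimate only holds if the first pellicle is anchored.

So put woven stainless steel mesh on the order, with openings of about 1 mm. You might expect finer mesh to peel more cleanly, but the cellulose has to enter the holes, and at around 0.2 mm it just lies on top. Go up to 2 mm and it locks in so tightly that you sacrifice more at harvest.

Suspend that mesh from the rim so that it is level and cannot shift, with comfortably more than 50 mm of room above. Pour in inoculated medium until the meniscus reaches the mesh. Let the first pellicle form within it, and only then start feeding. The mesh stays put while the disc grows upward.

Now we can calculate. A 1 mm feed, in millilitres, is one tenth of the area in square centimetres. Our area is about 200, giving 20 mL daily. Growth is a little slower than a millimetre a day, so allow about eight weeks of feeding. That comes to roughly 1.1 litres per disc, plus the starting fill. Add time for the first pellicle, washing and drying, and pencil in carving for around week eleven.

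Have them measure daily and look for liquid between layers. If they see any, they should examine the attachment, then feed less if medium keeps pooling. After peeling and washing, they should cut one disc from top to bottom. Visible bands are fine provided they hold together.

The aperture and feed are working values with thin evidence behind them. With their own strain, the group should try values on either side, noting grip, separation and cellulose left behind, before ordering in bulk.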